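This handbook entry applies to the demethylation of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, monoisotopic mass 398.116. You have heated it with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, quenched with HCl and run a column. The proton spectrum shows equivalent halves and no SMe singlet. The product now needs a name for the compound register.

1. Treat the dibenzothiophene as your leading candidate, because these conditions can expel one sulfur and close the ring. Your NMR observations fit it as well as they fit the dithiol or disulfide.

2. Count sulfurs before considering oxidation state. Obtain an accurate mass with soft ionization. The neutral masses are 370.085 for the dithiol, 368.069 for the disulfide and 336.097 for the dibenzothiophene. Add sulfur analysis if fragmentation could explain the loss.

3. Find the protons ortho to the biaryl bond, split by about 2 Hz at most. Strong deshielding relative to similarly substituted twisted biaryls suggests planar bay protons.

4. Do not infer a disulfide from missing SH signals, since the dibenzothiophene also has none. Borohydride should reduce only the disulfide.

5. For firm confirmation, compare with material made from dibenzothiophene by 2,8-bromination, Miyaura borylation and Suzuki coupling. Evidence for this closure is narrow, and its scope is unknown.

6. If you need both sulfurs, try shorter or cooler reactions and monitor the mass, because no temperature threshold is established.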